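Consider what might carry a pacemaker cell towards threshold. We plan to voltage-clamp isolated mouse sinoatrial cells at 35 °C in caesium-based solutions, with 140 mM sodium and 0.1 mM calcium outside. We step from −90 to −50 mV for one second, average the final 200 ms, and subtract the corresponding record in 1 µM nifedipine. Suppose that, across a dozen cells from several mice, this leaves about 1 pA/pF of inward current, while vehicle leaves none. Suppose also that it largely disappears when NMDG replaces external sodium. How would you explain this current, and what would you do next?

We would interpret this as the sustained inward current, Ist, carried mainly by sodium and dependent on L-type channels, probably Cav1.3. Nifedipine sensitivity implicates those channels, the vehicle result excludes rundown, and NMDG points to sodium as the carrier. Caesium suppresses potassium and funny currents. Sodium–calcium exchange also needs sodium, but would survive subtraction only by following nifedipine-sensitive calcium entry, which is slight at 0.1 mM calcium. Unopposed, 1 pA/pF would depolarise a cell by 1 mV per millisecond, ample to influence pacemaking. Next we would measure the current–voltage relation, check that the current persists in 1.8 mM calcium, and test for its loss in Cav1.3-knockout cells.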